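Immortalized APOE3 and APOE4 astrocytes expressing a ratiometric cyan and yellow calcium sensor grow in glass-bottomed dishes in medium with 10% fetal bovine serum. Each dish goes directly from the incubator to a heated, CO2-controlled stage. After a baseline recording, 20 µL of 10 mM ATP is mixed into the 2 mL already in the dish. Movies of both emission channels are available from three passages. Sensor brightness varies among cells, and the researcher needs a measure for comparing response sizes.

A recorded peak depends on both the cell's state and the optics. The state becomes a concern when serum or its lipoproteins are withdrawn, because APOE3 peaks can reach APOE4 levels within minutes. These dishes keep their growth medium, and the addition dilutes it by only 1%. No withdrawal occurs, so ordinary ratio analysis is sufficient.

Let a represent the amount of sensor in a cell multiplied by the illumination, and let c represent calcium. The yellow and cyan signals are

Y = a·f(c) + B_Y

C = a·g(c) + B_C,

where f and g describe the sensor's emission and each B is a background measured in a cell-free region.

Subtracting the backgrounds and dividing cancels a:

R = (Y − B_Y)/(C − B_C) = f(c)/g(c).

Thus R follows calcium independently of sensor brightness. Since cells can start at different levels, the evoked response is

ΔR = peak R − mean baseline R.

Confirm that the sensor is below saturation, average ΔR for each line within each passage, and compare those means. The result can be read directly as the difference between these lines in complete medium.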